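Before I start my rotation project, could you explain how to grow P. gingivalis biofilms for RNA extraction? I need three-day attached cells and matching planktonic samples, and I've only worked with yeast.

Grow static biofilms in six-well plates and collect the liquid above them as your paired planktonic sample. Unlike yeast, P. gingivalis needs strict anaerobiosis and BSL-2 handling, so get chamber training first.

1. Streak onto blood agar with hemin and menadione, and grow anaerobically at 37°C for five to seven days. ATCC 33277 attaches much better than W83.
2. Inoculate BHI containing 5 g/L yeast extract, 0.5 g/L cysteine, 5 µg/mL hemin and 1 µg/mL menadione, reduced for at least 48 hours. Grow for 24 to 48 hours.
3. Dilute to OD600 0.01 and add 3 mL per tissue-culture-treated well, including a medium-only control. Heavier seeding can reduce or even prevent biofilm formation.
4. Incubate for 72 hours, gently replacing about three-quarters of the medium at 24 and 48 hours.
5. Collect the liquid into two volumes of RNAprotect Bacteria, avoiding sediment, then pellet. Rinse the biofilm once with reduced PBS, scrape into RNAprotect and pellet.
6. Extract both identically with TRIzol and a column, treat with DNase, and check integrity.

Pilot the yield by pooling three wells, then run at least three independent cultures. The best seeding density may vary with strain and surface, so if pilot wells are cloudy but bare after rinsing, try fewer cells first. The liquid includes detached biofilm cells, so use parallel tube cultures if you need a cleaner planktonic comparison. For cDNA, use random primers, since the oligo(dT) you used for yeast won't work.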